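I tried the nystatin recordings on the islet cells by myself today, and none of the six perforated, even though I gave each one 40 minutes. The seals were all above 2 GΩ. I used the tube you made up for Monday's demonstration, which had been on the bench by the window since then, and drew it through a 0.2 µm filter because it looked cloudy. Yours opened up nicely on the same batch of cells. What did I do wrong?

Almost certainly the nystatin had gone off, and the filter removed much of what was left. It loses activity within hours in aqueous solution, faster in daylight, so Monday's tube was past using. It also dissolves poorly, so some cloudiness is normal. Your seals were good, and I should think your technique is fine.

Next time, dissolve 3 mg in 50 µL of dry DMSO on the day, vortexing and sonicating until it has dissolved. Filter the plain internal first, then add 4 µL of stock per mL, giving 240 µg/mL, and sonicate for about 30 seconds. Don't filter it again. Keep it on ice in foil, and make a new dilution every two hours.

Dip the tip in nystatin-free internal for a second or two, backfill with the nystatin solution, and seal promptly with little positive pressure, since escaping nystatin hinders sealing. The capacitance transients should start growing within five minutes, with access reaching roughly 15–30 MΩ by 10–20 minutes. If nothing has changed by 15, move on.

If two or three cells fail with fresh solution, shorten the dip, because too much clean solution delays perforation. If that doesn't help, try new powder or amphotericin B at the same concentration. Writing the mixing time on the foil makes it easy to see when a tube is due for replacement.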